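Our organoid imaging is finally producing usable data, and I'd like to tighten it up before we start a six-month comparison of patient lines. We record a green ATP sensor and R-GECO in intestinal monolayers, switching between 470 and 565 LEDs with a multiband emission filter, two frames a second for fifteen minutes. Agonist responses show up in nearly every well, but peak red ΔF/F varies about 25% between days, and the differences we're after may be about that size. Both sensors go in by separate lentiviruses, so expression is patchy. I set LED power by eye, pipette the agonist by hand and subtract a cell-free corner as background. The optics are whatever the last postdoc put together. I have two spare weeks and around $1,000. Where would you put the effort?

I'd put most effort into agonist delivery and normalization, the likeliest sources of that variation.

- Spend about $500 on a syringe pump and fixed inlet, checking mixing with dye. Use single-use agonist aliquots and constant temperature.
- Finish each well with 5 to 10 µM ionomycin in high calcium, and normalize to that response.
- Buy a basic power meter, and fix LED output and exposure.
- Measure background in untransduced monolayers, since a bare corner misses cellular autofluorescence. Analyze single cells within a set brightness range.
- Check single-sensor wells for bleed-through in both directions and R-GECO photoactivation at 470 nm. The 565 LED's secondary violet peak can leak through its exciter and excite the ATP sensor, diluting red ΔF/F. If green-only cells show in red frames, add a 450 nm longpass to that LED (about $150) and confirm they fade.

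In week two, repeat one reference line on three or four days at matched culture age. Then include it on every plate, spreading each patient line across days.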